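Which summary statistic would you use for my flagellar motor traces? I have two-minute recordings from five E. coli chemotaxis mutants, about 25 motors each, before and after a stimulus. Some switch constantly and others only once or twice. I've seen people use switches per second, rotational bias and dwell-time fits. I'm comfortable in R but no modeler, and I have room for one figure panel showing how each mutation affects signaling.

Use clockwise (CW) bias, the fraction of time spent turning clockwise. It tracks CheY-P activity and can be calculated even for motors that never switch. Switching frequency can't distinguish mostly clockwise from mostly counterclockwise motors, and dwell-time fits need far more than one or two events.

1. Classify each frame by the sign of its angular velocity, using the same smoothing and pause threshold throughout. Check the sign against wild type, which should turn mostly counterclockwise, because viewing geometry can invert it.

2. Calculate each motor's bias before and after the stimulus. Choose one short post-stimulus window from the wild-type response, perhaps 10 to 20 seconds, since averaging over two minutes can hide a response that adapts.

3. Plot paired before and after points for each motor, grouped by strain, with wild type first. In ggplot2, geom_point, geom_line and a single row of facets will do it.

4. Report the mean change with a bootstrap 95% confidence interval, resampling motors with their pairs intact, and check that independent cultures agree.

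Keep the baselines visible, because a motor already near zero or one can't respond further in that direction. If your mutations mainly affect adaptation, use the panel for mean bias over time instead. Switching frequency is a useful supplement when strains have similar biases but visibly different switching.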